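A cell family tree, drawn by quick clustering and then frozen, can imply far too rapid growth when its branches are re-dated. Possibly the model, unable to move misplaced cells, accommodates them by crowding divisions early.

Plant virologists count the genomes founding an infection from how often two reporter colours share a cell. Assuming equal colour shares when they are unequal lowers the count. In both cases, a locked assumption distorts the number left adjustable.

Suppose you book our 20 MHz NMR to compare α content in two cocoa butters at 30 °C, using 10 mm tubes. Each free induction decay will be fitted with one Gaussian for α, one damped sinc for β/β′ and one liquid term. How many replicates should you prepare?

Settle the fit first, since it also locks something in, and replicates would repeat the resulting error. The single sinc is your frozen tree, and α is your growth rate. Crystal signal that the sinc misses probably inflates α.

In partly melted butter, one function per phase can make absent α seem the dominant form. Ask us for 100 µs of decay followed by CPMG echoes. Rather than freeing everything, fit non-negative amplitudes within set ranges: α Gaussians at 11–13 µs, multiple sincs and 17–45 µs exponentials for β/β′, semisolid at 50 µs–2 ms, and liquid above. Check representative samples by diffraction, then choose replicate numbers, allowing for a standard deviation of about five percentage points at low solids.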